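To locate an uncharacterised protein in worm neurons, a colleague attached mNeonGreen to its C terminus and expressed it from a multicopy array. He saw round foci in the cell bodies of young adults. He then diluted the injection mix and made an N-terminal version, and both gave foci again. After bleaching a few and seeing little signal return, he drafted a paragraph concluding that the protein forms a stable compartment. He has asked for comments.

Rebuild the fusion with mEYFP and image animals expressing mNeonGreen alone before claiming a compartment. Every construct so far shares a fluorophore that can aggregate in these cells without a partner, even though it is monomeric in vitro. Its foci persist faintly at single copy, so neither dilution nor a change of terminus excludes them. They also regain only roughly a third of their bleached signal, which means that poor recovery fits both explanations.

Give the tag-only animals the same promoter, expression level, cell type and age as the fusion animals, and score how large and how common the foci are without saturating the detector. For the replacement tag, verify A206K and do not substitute mCherry, which aggregates too. Keep the two fusions at comparable levels, preferably as single copies or knock-ins, so that dose cannot explain a difference.

The claim becomes credible if foci remain after the swap at near-native expression, the matched control lacks them, and an antibody or compartment marker agrees. The artefact has been examined only narrowly, so write "possible tag aggregates" for now and let these controls decide.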